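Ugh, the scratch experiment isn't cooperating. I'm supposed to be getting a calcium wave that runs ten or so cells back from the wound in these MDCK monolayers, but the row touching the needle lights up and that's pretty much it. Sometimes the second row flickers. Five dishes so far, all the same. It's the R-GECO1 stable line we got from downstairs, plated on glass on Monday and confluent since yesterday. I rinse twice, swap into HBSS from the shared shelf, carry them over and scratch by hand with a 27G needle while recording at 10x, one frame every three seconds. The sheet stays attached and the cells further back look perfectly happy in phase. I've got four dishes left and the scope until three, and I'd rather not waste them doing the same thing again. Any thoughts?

Check the HBSS label first, because my bet is that it's the calcium- and magnesium-free kind used for passaging. Rinsing and waiting in that removes calcium entry and can run down the stores that carry the wave. Use HBSS with both, or add 1.3 mM CaCl2 and 1 mM MgCl2, and give the next dish 15 minutes in it, warm, before scratching. Record at one frame per second if you can.

Afterwards, add 100 µM ATP to that same dish while recording, since released ATP carries much of the wave. If distant cells flash, they can respond and report a large rise, so suspect the wound. Try a quicker, firmer stroke in a shallow, still bath.

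If ATP does little, add about 5 µM ionomycin. A big rise points to depleted stores or desensitised receptors, so rest the next dish in medium, swap gently and let it settle on the stage. A feeble rise points to poor sensor expression or settings, with only the huge signal in injured cells visible. Try longer exposure and binning, or Fluo-4 AM another day.

If the buffer already had calcium and two dishes get you nowhere, keep the last two for another day or two, as the monolayers are only just confluent. R-GECO1 could miss a weak wave even if it responds well to ATP and ionomycin, so load one of those with a higher-affinity dye such as Oregon Green 488 BAPTA-1 AM and see whether the green signal travels further than the red.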